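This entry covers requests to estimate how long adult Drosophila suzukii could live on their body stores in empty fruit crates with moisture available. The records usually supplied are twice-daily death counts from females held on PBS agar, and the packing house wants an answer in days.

1. Retest on holidic mineral agar, because deaths on PBS can precede reserve exhaustion by days.
2. Per litre, autoclave 20 g agar in water. At 60°C, add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Restore minerals separately: 250 mg each CaCl₂·6H₂O and MgSO₄, 25 mg each FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Verify these recalled amounts.
3. Run PBS alongside, because the limited evidence concerns D. melanogaster.
4. Assay triglyceride and glycogen near death, since dying does not prove depletion.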